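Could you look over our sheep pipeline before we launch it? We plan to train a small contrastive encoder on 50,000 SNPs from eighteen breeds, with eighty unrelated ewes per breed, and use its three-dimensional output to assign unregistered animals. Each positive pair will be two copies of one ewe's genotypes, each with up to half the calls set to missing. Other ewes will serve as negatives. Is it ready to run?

Uneven sampling often distorts these maps, but eighty ewes in every breed takes care of that. I would look at your pairs, in which every alteration is labelled and every remaining value can be trusted. When two copies agree perfectly wherever both are visible, a network can probably match them as it would fingerprints, with little pressure to learn family resemblance.

Your encoder might therefore become good at recognising its training ewes yet misassign new sheep, and you might blame the breeds for being too similar. In strongly differentiated dog breeds, masking alone gives roughly fourfold the error of randomly changing alleles, and heavier masking doesn't help. For sheep this is a suspicion, and the gap could differ.

Before launching, make allele flipping the principal corruption and apply masking after it. Give each view a flipping probability drawn uniformly from about zero to 0.99. Selected homozygotes become heterozygotes, and selected heterozygotes become either homozygote with equal chance. To settle the question for your flocks, cross flipping and masking maxima of 0, 0.5 and 0.99 over several seeds. Classify held-out ewes by their three nearest training neighbours, and treat gaps of about one percentage point as unresolved.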